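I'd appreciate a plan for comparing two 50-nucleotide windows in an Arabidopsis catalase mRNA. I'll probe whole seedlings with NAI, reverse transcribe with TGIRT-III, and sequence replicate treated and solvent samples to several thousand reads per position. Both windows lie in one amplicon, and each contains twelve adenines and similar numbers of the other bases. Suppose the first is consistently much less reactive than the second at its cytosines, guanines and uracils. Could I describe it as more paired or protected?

Yes, that would be the right reading. The comparison to be wary of with NAI and TGIRT-III is one that rests on quiet adenines. In seedling mRNA, adenine's mutation rate rises less than those of the other three bases, although the evidence is limited and the cause is unknown. A window could therefore have a lower average simply because it holds more adenines. That case calls for plotting rates by base, checking known unpaired sites if adenine lags, and repeating the comparison without it.

Your windows contain equal numbers of adenines, and the difference you describe lies at cytosine, guanine and uracil. A weak adenine response cannot create that difference, whatever its cause. You can follow the ordinary workflow.

1. Keep positions that are well covered in both treated and solvent samples. A minimum of 1,000 reads works, and your planned depth should clear it.

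2. At each retained position, subtract the solvent mutation rate from the treated rate to obtain the raw reactivity.

3. Normalize the amplicon as a whole, so that both windows share one scale. Scaling each window on its own could remove the difference you want to measure.

4. Summarize reactivity in each window for every replicate. Show the position-by-position profile beside the summaries, so readers can see which nucleotides carry the contrast.

5. Word the conclusion at the level of the region. In living cells, either base pairing or a bound protein can lower reactivity, so your phrase covers both. The comparison doesn't identify pairing partners or establish the state of each individual adenine.

You have no need to rescale adenine or discard it to answer this question. If the profiles come out as you suppose, report the first window as more paired or protected than the second.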